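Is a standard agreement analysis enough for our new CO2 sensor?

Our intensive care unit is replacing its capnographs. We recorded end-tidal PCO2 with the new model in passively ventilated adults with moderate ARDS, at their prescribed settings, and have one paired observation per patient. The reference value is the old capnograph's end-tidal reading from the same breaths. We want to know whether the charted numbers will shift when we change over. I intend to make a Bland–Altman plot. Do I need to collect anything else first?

Your planned analysis is right, and ordinary breaths are the right ones to use.

Extra work is needed when exhaled CO2 is meant to estimate arterial PCO2. Ordinary breaths in ARDS read around 10 mm Hg below blood, and a 10-second end-inspiratory hold with a 4-second expiration can remove that average deficit. Your reference, though, is another capnograph reading the same breaths. The difference between blood and breath never enters your comparison, and a hold would test the devices on a breath that you do not normally chart.

You can proceed in the usual way.

1. Decide how large a disagreement would matter clinically before looking at the differences.
2. Confirm that both devices were calibrated and reported in the same units, with comparable humidity and pressure conventions.
3. Check that the pairs are aligned in time, and apply the same exclusion rules to both devices for leaks, suctioning or blocked sampling lines.
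4. For each patient, calculate the new reading minus the old one, along with the mean of the two.
5. Plot the differences against the means. Look for a slope, widening scatter or outliers, and check that the differences are roughly normal.
6. Report the mean difference as the bias, and the bias ±1.96 standard deviations as the limits of agreement. Give confidence intervals for both. With one pair per patient, you need no adjustment for repeated measurements.
7. Compare those limits with the tolerance you chose at the start.

The bias tells staff how far the charted numbers will move on average, and the limits tell them how much an individual reading may differ. If both are acceptable, the new model can replace the old for end-tidal monitoring in such patients over the range you covered.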